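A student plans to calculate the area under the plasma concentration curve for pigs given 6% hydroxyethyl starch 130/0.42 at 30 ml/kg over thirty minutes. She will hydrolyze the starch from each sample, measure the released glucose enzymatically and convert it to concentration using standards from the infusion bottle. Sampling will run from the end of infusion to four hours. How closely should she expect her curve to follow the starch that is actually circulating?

Let T be a hydrolysate's total glucose and s the fraction that is substituted. The enzyme detects only U = T(1 − s). Calibration assumes the bottle's fraction, s₀, so the reported amount is U/(1 − s₀). Therefore:

reported/actual = (1 − s)/(1 − s₀).

The reading is low whenever s exceeds s₀. Nothing guarantees that they are equal in her first sample, since metabolism has already had thirty minutes to act.

In pigs dosed this way, enzymatic values can be around four-fifths of total-glucose values when infusion ends, and the gap persists for at least four hours. She therefore risks a similar shortfall in area. The likely cause is an early rise in s as lightly substituted starch is cleared. The equation doesn't prove this, because estimating s as 1 − U/T makes an error in either assay look like changed substitution.

Measuring T removes s from the calculation, so in principle it is more accurate. She can do so by boiling 0.5 ml hydrolysate with 5 ml of 0.6 M o-toluidine in acetic acid for 20 minutes, cooling, and reading at 405 nm against standards. She should build the entire curve from T, without anchoring either assay to the other at the first point.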